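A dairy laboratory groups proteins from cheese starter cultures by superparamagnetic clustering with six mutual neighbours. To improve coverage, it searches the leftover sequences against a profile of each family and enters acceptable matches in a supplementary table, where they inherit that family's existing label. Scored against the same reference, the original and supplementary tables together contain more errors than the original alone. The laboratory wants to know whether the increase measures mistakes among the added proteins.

Begin with how an error arises. Each placed protein receives a family label, and comparison with its reference annotation yields some number of false positives and false negatives. The total error count is the sum over placed proteins.

Any protein placed in either version belongs to exactly one of three sets: shared, gained or lost. The earlier total covers shared and lost proteins, and the later total covers shared and gained proteins. Subtracting gives:

Change in errors = change among shared + errors among gained − former errors among lost.

The first term matters when the entire collection is reclustered with many more neighbours. Established families then acquire links, and their deterioration can outweigh the newcomers' mistakes. That is when the neighbour limit should be raised in stages with earlier assignments frozen.

This laboratory only added a supplementary table. No original protein changed its label or lost its place, so the first and third terms vanish. The increase equals the errors among added proteins exactly. The laboratory can report it that way and judge its profile threshold by their accuracy.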